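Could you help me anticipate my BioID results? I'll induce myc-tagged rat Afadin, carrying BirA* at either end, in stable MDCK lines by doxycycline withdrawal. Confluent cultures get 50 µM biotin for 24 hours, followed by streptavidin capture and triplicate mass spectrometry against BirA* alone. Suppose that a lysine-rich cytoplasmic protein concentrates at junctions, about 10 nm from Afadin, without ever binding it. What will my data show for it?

I'll start with what BirA* does. It releases reactive biotinyl-AMP, which attaches to accessible lysines within roughly 10 nm. Nothing in that chemistry requires binding to Afadin, and streptavidin then captures each protein through its own biotin. A lysine-rich cytoplasmic neighbour is on the right side of the membrane, offers many targets, and has 24 hours to accumulate label.

My first hesitation is distance. Ten nanometres is near the edge of the usual range, and Afadin is large, so proximity to the protein need not mean proximity to the enzyme. To escape labelling, though, the neighbour would have to stay out of reach of both termini. The range is a gradual fall-off, Afadin has long flexible regions, and junctions hold many copies of it. I would expect geometry to make one fusion label better than the other, with failure of both less likely.

Then I wonder whether the control could cancel the signal, since free BirA* also labels cytoplasmic proteins. That would matter if most of this protein were diffuse, or if the control enzyme were far more abundant. But this protein concentrates where the fusion does, while free BirA* spreads its activity through the cell. At comparable expression, the fusion should win.

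Could all those lysines hamper identification? Trypsin will produce some very short peptides, and biotinylated ones may stay on the beads. Only a few usable peptides from the rest of the protein are needed, however, so this is unlikely to hide it.

I expect your protein to appear as a reproducible hit, enriched over BirA* alone with one or both fusions, and indistinguishable in these data from a true binding partner. That is a correct proximity result. I would report it as Afadin-proximal, since deciding whether it binds would take a separate assay, such as one with purified proteins.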